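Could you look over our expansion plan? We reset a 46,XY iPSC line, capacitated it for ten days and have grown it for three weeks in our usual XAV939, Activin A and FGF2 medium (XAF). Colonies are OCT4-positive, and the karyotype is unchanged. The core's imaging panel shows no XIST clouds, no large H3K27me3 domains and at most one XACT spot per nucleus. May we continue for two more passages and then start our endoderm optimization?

A quick verdict of "eroded" would mistake normal male nuclei for damaged female ones. Erosion is a concern when female cells have regained an inactive X through resetting and capacitation. Those cells belong in E8, because they tend to lose XIST in XAF despite its Wnt inhibitor, and the disappearance of both XIST and H3K27me3 domains is the warning sign.

Your line is 46,XY. Its only X is active, so there is no inactive X to preserve. Absent clouds, absent domains and a single XACT spot are what you should expect.

Go ahead as planned:

1. Keep the cells in XAF for the two remaining passages, since they are growing well in it.
2. Freeze backup vials before differentiation.
3. Continue your routine checks of morphology, pluripotency markers and mycoplasma.
4. Begin endoderm induction at your normal density, without further X inactivation imaging.

One consequence of resetting applies to either sex. Most imprints are erased, and capacitation does not bring them back, so use cells that were never reset if a later project needs intact imprinting.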